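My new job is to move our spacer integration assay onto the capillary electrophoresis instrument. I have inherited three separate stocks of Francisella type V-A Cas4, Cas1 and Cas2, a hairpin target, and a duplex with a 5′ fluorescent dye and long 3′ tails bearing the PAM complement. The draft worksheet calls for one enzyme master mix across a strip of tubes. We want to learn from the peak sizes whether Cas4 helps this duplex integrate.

A quick run from that worksheet would probably show no product peak, and I would wrongly report that Cas4 does not help. Cas1 in the master mix can suppress Cas4's nuclease, leaving the tails too long to integrate. Changing the detector does nothing about that.

I need two mixes. The first holds about 10 nM duplex and 5 µM Cas4 in reaction buffer with magnesium and 1 mM DTT, and it sits at 18 °C for 30 minutes. The second brings in Cas1 at 1 µM, Cas2 at 5–10 µM and hairpin at 150 nM, for 30 minutes at 30 °C. Then I stop with EDTA and proteinase K, desalt and inject under denaturing conditions.

Beforehand, I will sample several Cas4 doses over time and pick one where a shorter peak persists, because excess digestion destroys the substrate.

This behaviour is known only from qualitative gels, so I will keep single-mix and no-Cas4 tubes for comparison. Traces of Cas4 cleavage with and without Cas1 will show any inhibition directly.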